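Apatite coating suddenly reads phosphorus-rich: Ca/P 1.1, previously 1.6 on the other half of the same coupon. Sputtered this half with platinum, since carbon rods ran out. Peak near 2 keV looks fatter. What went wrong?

The platinum is almost certainly responsible, and your coating is probably fine. Its M line at 2.05 keV overlaps phosphorus K at 2.01 keV, far too close for EDS to resolve. They merge into one fatter peak, and the software counts platinum as phosphorus, lowering Ca/P.

To confirm, overlay spectra from both halves, scaled to calcium, and look for extra intensity on the high-energy side of phosphorus. A long acquisition at 20 kV may also show platinum L at 9.44 keV.

Then try these in order:

1. Reprocess the saved spectra with platinum included in the fit but excluded from the composition, usually by declaring it as the coating element. Ca/P should move back toward 1.6, though it remains approximate.
2. For a reportable number, use the carbon-coated half. Remeasuring it at the same settings also rules out an instrument change.
3. Until rods arrive, borrow a carbon coater or run uncoated specimens in low vacuum, staying away from edges because the gas scatters the beam.
4. If you need this particular half, dissolve the apatite in dilute nitric acid and use ICP-OES, after finishing your imaging.

Avoid substituting gold or iridium, which also crowd phosphorus. Chromium is suitable if your coater can sputter it. In future, collect EDS before applying platinum, or mask a patch with foil.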